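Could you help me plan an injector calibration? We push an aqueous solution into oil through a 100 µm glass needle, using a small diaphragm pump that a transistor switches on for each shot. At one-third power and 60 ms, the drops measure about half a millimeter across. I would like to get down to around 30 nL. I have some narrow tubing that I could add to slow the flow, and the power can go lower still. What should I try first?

Try full power with a 10 ms pulse first, and leave the narrow tubing off. Your present drops are about 65 nL, and 30 nL may well be within reach of the needle you have.

Your pump starts afresh on every shot. The liquid stays put until the line pressure exceeds 2γ/R, twice the interfacial tension divided by the meniscus radius. Driving the motor hard probably gets it past that point promptly and at nearly the same moment each time. At low power, ejection tends to be hit or miss until the pulse is long, leaving a smallest dependable drop about twice as big. Don't be put off by a Poiseuille estimate at full pressure, because the needle is unlikely to experience that pressure within 10 ms.

Here is how I would proceed.

1. Make five to ten shots at that starting setting, and photograph them in the oil with a scale in focus.
2. Work out each volume as πd³/6. Your target has a diameter of about 385 µm.
3. Stay at full power and shorten the pulse by 1–2 ms between batches. Stop when you get blanks or a sharp rise in scatter, and keep the last good duration.
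4. Go upward too, to learn where the stable range ends. Trouble may begin by around 25 ms.
5. Fit a line of volume against duration over that range, without forcing it through zero, and read off the time for 30 nL if the range includes it.
6. If the needle jets, ease the power down and repeat. Lower power also makes larger doses easier to time.
7. Test your final choice on a new batch, allowing for a standard deviation of roughly 15%.

These numbers have a narrow basis, and the explanation is likely but unproven, so trust your own calibration. Redo it whenever you change the needle, solution or power.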